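On a quick reading, I'd have trusted an NMR binding fit that matched the curves and returned the right chemical shifts. But the usual model makes free and bound protein lose signal equally fast. When the bound form decays faster, the fit lowers the bound fraction instead, and binding looks too weak.

What I take from this is that forcing two things to be alike sends their difference into some other estimate.

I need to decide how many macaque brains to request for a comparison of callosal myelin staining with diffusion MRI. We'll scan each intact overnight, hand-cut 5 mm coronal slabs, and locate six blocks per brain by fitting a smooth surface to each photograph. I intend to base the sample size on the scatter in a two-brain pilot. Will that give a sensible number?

I too would be tying two things together, since left and right must share a surface just as the protein states share a rate. My counterpart to the bound fraction is block position. Human hemispheres probably shear lengthwise under the knife, leaving a bilateral fit misaligned near the midline. If macaque brains behave similarly, I'd count misplacement as biological scatter and request too many, and the extra brains wouldn't repair a weakened correlation.

So before calculating anything, I must let one cut have two MRI depths. I'll also register the pilot with separate 3D hemisphere masks, finish each fit with simultaneous in-plane and depth adjustment at about 32 points, and blend the pair. I'll leave room for 6.5 mm in depth, a human figure that may not transfer. Independent landmarks should show whether this improves on the single surface, and I'll take my variance estimate from whichever mapping places them better.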